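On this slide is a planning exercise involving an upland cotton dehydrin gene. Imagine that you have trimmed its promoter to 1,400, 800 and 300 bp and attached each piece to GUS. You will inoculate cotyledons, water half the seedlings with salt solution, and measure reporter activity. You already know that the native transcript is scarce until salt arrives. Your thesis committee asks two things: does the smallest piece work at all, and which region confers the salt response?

Those two questions call for different bacteria. Asking whether the smallest piece works is a detection problem, so start with LBA4404. As a rule of thumb for cotton cotyledons, EHA105 gives a quarter of its signal and GV3101 a tenth. Reach for GV3101 out of tobacco habit, and a functional 300 bp promoter may look empty.

Now, why not use LBA4404 for the salt question too? Because it also switches on more wound-responsive transcription, and a promoter already roused by infection may show little further response to salt. Adding Silwet L-77 creates the same difficulty. For this question, use EHA105 with 0.01% Tween 20, a surfactant that helps expression without appreciably adding to the wound response.

Within each experiment, keep every construct in one strain, use three seedlings or more per construct and treatment, and subtract that strain's promoterless background. My rule of thumb has a narrow evidence base, so test it with your longest fragment. While you are there, compare GhWRKY40, normalized to GhUBQ7, between inoculated and untreated plants to see how much stress you caused.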